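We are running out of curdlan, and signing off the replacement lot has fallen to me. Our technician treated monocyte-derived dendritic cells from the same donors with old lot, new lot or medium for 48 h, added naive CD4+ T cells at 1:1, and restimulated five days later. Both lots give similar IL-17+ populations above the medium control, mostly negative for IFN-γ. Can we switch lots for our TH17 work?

Could the setup be deciding the phenotype for me? That happens when T cells join dendritic cells only a few hours after dectin-1 stimulation. TGF-β has not yet been activated, and the emerging TH17 cells tend to make IFN-γ as well. These dendritic cells had 48 h with curdlan before meeting any T cells, which allows for that delay. The ordinary side-by-side comparison will do, with no extra arms.

I will apply the same gates to both lots, selecting live single CD4+ cells. For each donor I will record the IL-17+ percentage, then divide the IL-17/IFN-γ double positives by all IL-17+ cells. I want both values because lots could match on one and differ on the other. Then I will plot old against new as donor pairs, with the medium control alongside.

Provided the differences sit within our normal assay variation, I will approve the bottle. The record will say that, after 48 h of priming, both lots induced comparable, predominantly IFN-γ-negative TH17 responses.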